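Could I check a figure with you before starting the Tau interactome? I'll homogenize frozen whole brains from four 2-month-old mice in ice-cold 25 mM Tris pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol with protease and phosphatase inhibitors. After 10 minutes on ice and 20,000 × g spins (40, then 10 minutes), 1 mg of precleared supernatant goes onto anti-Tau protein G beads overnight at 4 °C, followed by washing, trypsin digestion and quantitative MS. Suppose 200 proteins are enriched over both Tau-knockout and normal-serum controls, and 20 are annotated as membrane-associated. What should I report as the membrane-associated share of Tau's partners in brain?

The arithmetic gives 20 out of 200, or 10%, but I need to ask whether those 200 fairly represent Tau's partners in brain. The knockout and normal-serum controls remove proteins that stick to antibody or beads. They go through the same extraction, though, so a partner discarded in the pellet is missing from all three samples and nothing flags its absence. That loss would cancel in the percentage only if membrane and other partners were lost equally.

I doubt they would be. Cold 1% NP-40 dissolves many membranes well, but ten minutes on ice leaves much of the raft, myelin and postsynaptic density material insoluble, and the spins remove much of that. Fyn, a lipid-anchored Tau partner, sits partly in rafts and postsynaptic complexes. Some Fyn may still be detected, but scarcer partners confined to those compartments could vanish. Some cytoskeletal and nuclear partners will be lost too, though I have no reason to think the losses balance.

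How much would it take to matter? As a rough illustration, if membrane partners were detected half as efficiently as the others, the underlying share would be 40 out of 220, or 18%. A bias that large is plausible here. I also can't treat 10% as a strict minimum, because overnight incubation lets Tau bind solubilised proteins it never meets in an intact cell, which could shift the share either way.

I would report that "20 of 200 proteins (10%) co-immunoprecipitating with Tau from the NP-40-soluble brain fraction were annotated as membrane-associated." The share in brain is undetermined and probably higher. Before committing the samples, I would blot equivalent proportions of supernatant and pellet for Tau, Fyn, PSD-95 and flotillin. For a broader estimate, I would add an arm with crosslinking before stronger extraction, using the same controls.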